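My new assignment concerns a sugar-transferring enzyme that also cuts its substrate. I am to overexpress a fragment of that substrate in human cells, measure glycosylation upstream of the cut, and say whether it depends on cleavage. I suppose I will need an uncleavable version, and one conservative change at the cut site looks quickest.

A rushed result could credit cleavage for sugar lost through the mutation itself. With O-GlcNAc transferase and an overexpressed HCF-1 fragment, even conservative cleavage-site changes depress upstream glycosylation, though merely preventing cutting does little.

I should disrupt docking instead, leaving the cleavage residue alone, then compare glycoform fractions at matched expression after verifying that cutting stops. For another enzyme, I would first compare both kinds of mutant with wild type in replicate, checking that the docking change preserves glycosylation. I will order the docking mutant, plus a full recognition-sequence deletion to confirm it.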